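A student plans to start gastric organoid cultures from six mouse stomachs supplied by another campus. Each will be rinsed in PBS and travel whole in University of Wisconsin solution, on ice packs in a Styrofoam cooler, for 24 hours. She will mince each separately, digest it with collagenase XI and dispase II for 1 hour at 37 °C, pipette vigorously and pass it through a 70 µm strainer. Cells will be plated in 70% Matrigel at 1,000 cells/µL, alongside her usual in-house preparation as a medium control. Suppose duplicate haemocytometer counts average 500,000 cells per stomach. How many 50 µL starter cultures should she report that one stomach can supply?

Let's start with what one culture takes. At 1,000 cells/µL, a 50 µL dome needs 50,000 cells, so 500,000 cells make 500 µL of suspension. That would be 350 µL of Matrigel and 150 µL of cells in medium, with the density referring to the final mixture.

Now we ask whether a counted cell from a shipped stomach is equivalent to one from her usual preparation. The shipped tissue has spent a day cold and without blood, and a haemocytometer count without a viability dye includes dead cells that still look intact. The in-house control shows that the medium and Matrigel work, but it never made the journey, so it can't cancel a transport loss.

How large might that loss be? Cooling slows metabolism roughly tenfold, University of Wisconsin solution is designed to limit cold swelling and injury, and a mouse stomach has a thin wall that chills quickly. Twenty-four hours is a reasonable interval for recovering epithelial progenitors, provided the tissue doesn't freeze against the packs. We also count after digestion and straining, so cells that disintegrated or stayed on the mesh are already excluded. Some remaining cells will be dead, as in a fresh digest, but a dome with 50,000 cells needs only a small minority to found organoids. Even a loss of roughly a fifth would give slightly sparser domes without reducing how many establish. We would need severe loss of progenitors to change that, which is unlikely here. Adding trypan blue to the count would readily reveal gross damage.

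So we divide 500,000 by 50,000, and she should report about ten 50 µL starter cultures per stomach, or about sixty from all six. That is the nominal yield, and pipetting losses may leave the last dome short, but there is no reason to apply a shipping discount.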